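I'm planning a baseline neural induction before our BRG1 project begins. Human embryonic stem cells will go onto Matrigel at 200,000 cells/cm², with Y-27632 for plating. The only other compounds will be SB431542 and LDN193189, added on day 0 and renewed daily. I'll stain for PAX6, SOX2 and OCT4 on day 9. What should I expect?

Drugs that go in just as differentiation starts can be too late, if cells act on the cue before the target's influence fades. You'll meet this with the BRG1 degrader ACBI1. Probably because of such a delay, it brings out crest and dorsal markers when started 24 hours early, but not on day 0. That project will need prior depletion, with separate series for start and washout.

For a drug to miss the cue, however, the two must be different events. Your SMAD inhibitors are themselves the cue, and adding them on day 0 is the established way to induce neuroectoderm. Run it as written, and expect mostly PAX6-positive, SOX2-positive cells, with OCT4 largely gone.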